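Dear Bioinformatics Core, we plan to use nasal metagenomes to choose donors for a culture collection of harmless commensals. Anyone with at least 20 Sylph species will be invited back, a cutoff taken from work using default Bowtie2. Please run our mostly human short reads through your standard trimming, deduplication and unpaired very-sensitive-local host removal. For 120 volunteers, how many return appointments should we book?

Dear colleague, your cutoff comes from one processing method and will be applied to another. Tallies of detections travel badly, since removing slightly more data can extinguish many of the weakest.

Our filter accepts short human matches, which probably costs scarce bacteria their reads or suppresses false species. Volunteers who would qualify under default settings could therefore fail, leaving your appointments empty.

Expect our settings to cut nasal Sylph richness by roughly two-thirds while barely altering composition. A donor with 36 species might score 12, and we couldn't say which was right. Please send a first batch before booking. We'll filter it against T2T-CHM13 with both default end-to-end and our usual settings, profile identically, and report each donor's two counts. Estimate bookings from the fraction reaching 20 under default filtering, and check whether the same donors rank highest under both.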